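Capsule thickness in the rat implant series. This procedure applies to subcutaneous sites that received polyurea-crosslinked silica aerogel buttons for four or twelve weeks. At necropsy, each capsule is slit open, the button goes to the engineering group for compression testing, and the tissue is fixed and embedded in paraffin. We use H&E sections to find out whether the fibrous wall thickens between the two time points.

1. Use ordinary Superfrost slides. Egg albumin coating is needed when sections contain aerogel, which tends to wash off standard slides during staining. These buttons came out before embedding, so only tissue has to adhere.
2. Cut at 5 µm, perpendicular to the wall, because oblique cuts exaggerate thickness.
3. Run routine H&E, since fibrous tissue needs no special handling.
4. Measure intact stretches of wall away from the slit, which distorts nearby tissue. The central cavity is simply where the button was taken out and calls for no recut.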